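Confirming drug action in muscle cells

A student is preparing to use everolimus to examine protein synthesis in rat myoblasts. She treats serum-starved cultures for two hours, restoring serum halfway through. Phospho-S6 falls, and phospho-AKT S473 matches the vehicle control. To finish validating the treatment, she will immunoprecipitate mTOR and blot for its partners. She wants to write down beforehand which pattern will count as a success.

The tempting criterion is that Raptor falls while Rictor stays level, because brief rapalog exposure usually spares mTORC2 signaling. That criterion could reject a sound experiment. She should be prepared for both bands to weaken.

An immunoprecipitate reveals which associations withstand extraction, and this can differ from kinase output in either direction. Everolimus, which recruits FKBP12, can lower Rictor recovery with AKT phosphorylation intact. ATP-competitive inhibitors can suppress AKT phosphorylation while barely disturbing recovery.

To assess the treatment, prepare starved, refed vehicle and refed drug cultures on about four separate occasions. Divide each partner band by the precipitated mTOR band, then express the drug ratio as a fraction of the vehicle ratio. Judge signaling selectivity separately, from phosphoproteins in those same lysates. Include sapanisertib at the lowest dose that suppresses substrate phosphorylation to test whether kinase inhibition alone accounts for any loss.

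A weaker Rictor band does not establish that mTORC2 came apart in living cells. This behavior is best characterized in digitonin extracts of mouse fibroblasts, so in myoblasts it needs confirmation, for example by reciprocal precipitation.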